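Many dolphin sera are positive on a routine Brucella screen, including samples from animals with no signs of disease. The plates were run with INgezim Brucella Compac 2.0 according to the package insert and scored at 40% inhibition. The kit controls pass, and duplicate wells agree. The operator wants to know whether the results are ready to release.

Releasing these results would probably overstate exposure. At the livestock dilutions of 1:5 and 1:10, dolphin serum can block the kit's antibody without any Brucella exposure, and kit controls cannot reveal this. Repeat at 1:20 by adding 5 µL serum to 95 µL diluent, still scoring at 40%. Further dilution starts to sacrifice true positives. This setting rests on few confirmed cases, so titrate documented negative and culture-positive dolphin sera at 1:5, 1:10, 1:20 and 1:40. Use whichever dilution finds the most infected animals while every negative stays negative.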